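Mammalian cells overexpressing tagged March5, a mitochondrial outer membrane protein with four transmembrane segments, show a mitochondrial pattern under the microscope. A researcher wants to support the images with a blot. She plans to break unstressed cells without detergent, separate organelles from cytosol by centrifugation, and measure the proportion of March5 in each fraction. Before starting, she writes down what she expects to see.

**1. Should she predict at least 90% in the pellet?**

No. Despite its membrane anchors, a sizeable, unpredictable portion can escape during preparation and look cytosolic.

**2. What should she change?**

She should lyse on ice in buffer containing 10 µM NMS-873 to inhibit p97/VCP, which may extract March5 from the broken cells' mitochondria. After discarding nuclei, she should centrifuge successively at 3,000 × g and 100,000 × g.

**3. How will she know whether the inhibitor helped?**

Its individual contribution is uncertain, so she needs a vehicle control. A smaller supernatant share with inhibitor suggests that it limited release after lysis.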